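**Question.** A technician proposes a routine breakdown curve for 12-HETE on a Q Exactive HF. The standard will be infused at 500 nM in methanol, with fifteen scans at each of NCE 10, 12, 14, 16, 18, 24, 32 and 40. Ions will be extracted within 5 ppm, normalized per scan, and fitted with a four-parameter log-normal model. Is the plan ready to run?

**Model answer.** Five of the eight levels are bunched at the foot of the scale. Responses sometimes flatten toward the end of an instrument's range, and levels that give the same response there add little information about a curve's shape, however many are recorded.

With lipid mediators on the HF, such flattening is common below about NCE 18, although its origin is unsettled. The five lowest settings could thus count as one, leaving four distinct energies for four parameters. Even a close fit would prove little, and the change between 18 and 24 would be missed.

The plan needs revising. Test 10, 18 and 20 in replicate, retaining intermediate low points only if 10 and 18 differ, and probing higher if all three agree. If the edge is confirmed near 18, replace 12, 14 and 16 with 20, 22 and 27. Exclude 10 from the fit and make no predictions within the plateau.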